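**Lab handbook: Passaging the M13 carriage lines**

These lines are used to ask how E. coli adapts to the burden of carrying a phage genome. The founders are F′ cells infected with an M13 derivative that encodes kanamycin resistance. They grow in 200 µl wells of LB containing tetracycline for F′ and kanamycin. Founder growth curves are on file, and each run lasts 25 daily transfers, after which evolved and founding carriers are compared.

1. Prepare the medium as listed. Unselected M13 can vanish as phage-free daughters accumulate, which calls for adding about 1% uninfected ancestor at each transfer. Here kanamycin removes those daughters, so ordinary dilution is appropriate.
2. Move 2 µl of culture into 198 µl of medium daily. Add no ancestral cells, since they would introduce needless gene flow.
3. Compare final and founder growth in the same medium, so that carriage stays selected. Any separate claim about virion production needs a filtrate assay, because resistance does not guarantee it.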